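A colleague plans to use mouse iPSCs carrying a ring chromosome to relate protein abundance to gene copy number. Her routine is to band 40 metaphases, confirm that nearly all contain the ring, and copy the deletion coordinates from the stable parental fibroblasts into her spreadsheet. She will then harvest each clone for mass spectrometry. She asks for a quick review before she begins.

The weak step is copying the coordinates. In human iPSCs, dosage along a ring chromosome can depart from that of stable donor cells while almost every spread still shows a ring. For mouse cells this is a risk to check, and counting rings cannot settle it.

She should split each proteomics harvest, extract DNA from one portion, and run a mouse copy-number array for comparison with the parental profile. Where they agree, she can keep her coordinates. Where they differ, she should first try relabelling that clone from its own array before fitting protein against dosage.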